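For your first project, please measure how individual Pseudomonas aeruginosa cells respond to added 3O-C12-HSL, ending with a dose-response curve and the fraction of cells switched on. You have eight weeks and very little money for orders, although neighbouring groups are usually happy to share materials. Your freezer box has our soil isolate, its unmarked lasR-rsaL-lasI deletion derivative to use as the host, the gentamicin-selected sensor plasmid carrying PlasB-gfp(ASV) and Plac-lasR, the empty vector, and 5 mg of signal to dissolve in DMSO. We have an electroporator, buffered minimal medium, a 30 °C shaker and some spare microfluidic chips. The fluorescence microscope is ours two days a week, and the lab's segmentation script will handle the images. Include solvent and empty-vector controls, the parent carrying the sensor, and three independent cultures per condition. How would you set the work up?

Before choosing doses, I should ask whether everything the deletion removes is either unnecessary or demonstrably replaced. Losing lasI lets me control the signal, but losing lasR leaves detection to a foreign promoter that I have no evidence for in this isolate. A lac promoter that serves one laboratory's strain may be too weak in another, even without a repressor. Dark cells could then simply lack receptor, while the parent glowed reassuringly with its own.

A host lacking only lasI avoids that dependence, so I will request one from a neighbouring group now. My first experiment will put the sensor into both mutants and compare solvent with 10 µM signal over a working day. I will keep the supplied host only if it clearly induces, and otherwise use the one with chromosomal lasR once it responds.

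That time course will set my endpoint. I will then run log-spaced doses up to a plateau, using three cultures and the specified controls, and plot both fluorescence and the fraction above solvent background.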